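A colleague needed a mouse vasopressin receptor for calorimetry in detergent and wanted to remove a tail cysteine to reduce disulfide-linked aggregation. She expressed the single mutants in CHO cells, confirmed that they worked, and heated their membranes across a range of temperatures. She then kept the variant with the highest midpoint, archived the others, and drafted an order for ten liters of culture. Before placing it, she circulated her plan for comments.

Her screen would suit an experiment in membranes, but it cannot safely eliminate candidates for one in detergent. Her favorite might lack a palmitate that matters greatly after extraction, while an archived variant might lose its disadvantage once purified. Evidence for this reversal comes from a different receptor, so only a direct comparison will settle her case.

She should first purify wild type and every working mutant from small cultures into the calorimetry detergent, with ligand and cholesteryl hemisuccinate matched. She should heat them, starting at 40–42 °C and adjusting until wild type declines, then assay aliquots collected on ice. The deciding number is the background-subtracted activity at each time divided by that at the start.

She should also establish which cysteines bear palmitate, which midpoints cannot reveal. That requires tandem mass spectrometry of unreduced, unalkylated digests, looking for a 238.23 Da gain on cysteine, although labile sites may be missed. The ten liters should go to a variant that keeps the mapped sites, ranks well in detergent, and survives a mock calorimetry run.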